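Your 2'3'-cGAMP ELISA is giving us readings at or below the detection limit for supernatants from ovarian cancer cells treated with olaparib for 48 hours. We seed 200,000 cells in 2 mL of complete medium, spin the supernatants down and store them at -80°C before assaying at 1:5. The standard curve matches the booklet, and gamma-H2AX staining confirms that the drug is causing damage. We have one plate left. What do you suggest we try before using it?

Most likely, the cGAMP is too dilute and some is being degraded before collection. Your standard curve suggests the kit is working, so I'd prepare new samples before using the plate. These are the causes I'd address, in order:

- There are few cells for the volume, and 1:5 dilution costs further sensitivity. Aim for 0.5 to 1 million cells in 1 mL at collection and assay neat or at 1:2, with standards in matching medium.

- ENPP1 from ordinary serum and the cells degrades extracellular cGAMP. To let it accumulate for the full 48 hours, wash and treat in medium with 10% charcoal-stripped FBS, which can lack this activity. Lots may differ, so incubate a cell-free spike alongside to check that it survives. Stripping also removes steroids, so if your line depends on them, treat as usual, then wash and collect for four to six hours in serum-free medium containing olaparib. Either way, ideally block the cells' own ENPP1 with an inhibitor such as STF-1623 at about 1 µM. Spin cold and freeze promptly, keeping a fresh aliquot to check leakage by LDH.

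- The cells may make little cGAMP. Gamma-H2AX shows damage but not cGAS activation, and some ovarian lines silence cGAS. Blot for it, look for micronuclei with DAPI, and include a 72 or 96 hour treatment at a dose that still allows division.

Then use just three or four strips for a pilot. Alongside standards, test medium and lysates from vehicle, olaparib and a positive control transfected with about 1 µg/mL double-stranded DNA for six hours. Lyse one to two million cells in 100 to 200 µL of a buffer compatible with the kit. Include a sample spiked with a midrange standard, looking for 80 to 120% recovery.

Poor recovery points to interference or degradation, so try heating at 95°C for ten minutes and clarifying, or diluting slightly. Signal only in lysates suggests limited export or extracellular breakdown. If even the DNA-transfected lysate is negative, check transfection and try a line with functional cGAS.

If the positive control works but olaparib supernatants remain low, vacuum concentrate them about fivefold and recheck recovery, or use the remaining wells for lysates.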